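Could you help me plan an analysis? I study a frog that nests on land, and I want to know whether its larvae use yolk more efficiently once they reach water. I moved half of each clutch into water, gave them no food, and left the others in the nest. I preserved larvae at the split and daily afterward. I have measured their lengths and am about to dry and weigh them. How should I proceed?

Larvae that receive no food can still eat. Within two days in apparently clean water, they can have full guts and produce feces while their siblings on land are still loaded with yolk. Weighing alone would credit anything they swallowed to yolk conversion.

Please hold off on the oven. Put each specimen from both treatments belly up under a dissecting microscope, cut the body wall if you cannot see through it, and take a photograph. Give it separate scores for yolk, foreign material and feces, using nest larvae as your standard.

Next, find the first age showing ingestion. For earlier samples only, calculate efficiency by clutch and treatment as dry tissue gain divided by dry yolk loss, with gut contents excluded. Cleaning out older larvae won't help, as any tissue made from food remains.

If the aquatic larvae pull ahead only after that age, say they grew more in water and that yolk use, feeding or both could be responsible. The evidence here is descriptive and limited to one species, so let your own specimens guide you.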